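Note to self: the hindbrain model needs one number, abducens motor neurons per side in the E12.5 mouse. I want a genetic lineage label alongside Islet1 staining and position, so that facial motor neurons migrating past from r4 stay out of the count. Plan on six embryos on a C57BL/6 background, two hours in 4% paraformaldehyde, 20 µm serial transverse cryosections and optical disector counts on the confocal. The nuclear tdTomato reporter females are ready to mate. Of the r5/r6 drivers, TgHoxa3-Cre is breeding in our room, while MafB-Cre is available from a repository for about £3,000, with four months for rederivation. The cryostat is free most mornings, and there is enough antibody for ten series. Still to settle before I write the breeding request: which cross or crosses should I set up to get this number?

We need the label to separate abducens neurons, born in r5, from facial motor neurons arriving from r4. Either driver should do that in principle, because the reporter records a cell's history of Cre expression. The question is whether MafB-Cre adds enough, as a replacement or a second cross, to justify £3,000 and four months.

Our number must describe a normal mouse, so we should consider how each labelled embryo differs from one. If MafB-Cre is a knock-in that disrupts the gene, as we would have to suspect, carriers have only one working copy. MafB is needed to specify r5 and r6, and abducens development is sensitive to its dose. We would risk shrinking the very nucleus we are counting, and a disagreement between drivers would be hard to interpret. TgHoxa3-Cre is a transgene that should leave both native Hoxa3 copies intact. An insertion effect is conceivable, but nothing here points to one.

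The transgene could instead mislead us by recombining incompletely or by labelling some r4 cells. Also, r5 produces Islet1-positive superior salivatory neurons, which either driver would label. Position helps exclude those, and Hb9 would settle doubtful cells because it marks abducens neurons but not facial or salivatory ones. These concerns can therefore be checked within our own tissue, and six embryos leave antibody for four spare series. The optical disector already deals with nuclei split between sections.

We should request one cross, TgHoxa3-Cre males with the nuclear tdTomato reporter females, and leave MafB-Cre unordered. In the first litter, we should co-stain a spare series for Hb9 to confirm that essentially all abducens neurons are tdTomato-positive and that the cells we would count are Hb9-positive. I am confident this is the right cross, with labelling completeness the main remaining uncertainty.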